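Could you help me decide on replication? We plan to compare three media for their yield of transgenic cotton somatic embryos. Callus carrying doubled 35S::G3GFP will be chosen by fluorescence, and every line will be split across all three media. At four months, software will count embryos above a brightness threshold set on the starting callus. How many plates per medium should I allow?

Differences in vigour between lines would normally be my first concern, but splitting each line across the media handles those.

Before counting plates, notice that your detection rule is calibrated at one developmental stage and applied at another. A label can dim as cells differentiate, and then objects drop out of the count while still sitting on the plate. Replication cannot remove that bias.

Your callus threshold is likely to miss transgenic embryos. Yields would look low, and a medium that speeds differentiation could even be penalised.

Green variants that match in cotton callus diverge later: G3GFP becomes pale in embryos, while sfGFP and Clover hold their brightness. The reason is unknown, but the same doubled 35S promoter drives strong signal from those two at four months, so change the protein.

Put sfGFP into your vector and take several independent lines through a pilot. Image callus and stage-matched embryos at fixed settings, subtract empty-vector background, and set the threshold on the embryos, checking dim ones by PCR. Then calculate your plate number from the variation in those validated counts.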